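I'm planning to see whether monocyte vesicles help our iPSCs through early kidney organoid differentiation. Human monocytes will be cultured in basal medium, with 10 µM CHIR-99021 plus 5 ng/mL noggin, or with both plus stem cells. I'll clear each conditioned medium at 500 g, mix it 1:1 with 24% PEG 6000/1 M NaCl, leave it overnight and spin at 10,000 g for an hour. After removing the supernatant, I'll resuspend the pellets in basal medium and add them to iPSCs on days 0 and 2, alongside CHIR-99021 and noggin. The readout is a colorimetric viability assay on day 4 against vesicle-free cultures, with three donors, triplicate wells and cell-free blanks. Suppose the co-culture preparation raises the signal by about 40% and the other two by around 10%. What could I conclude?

PEG precipitates vesicles by crowding them out of solution, bringing some protein down too. Your mixture contains 12% PEG and roughly 0.5 M added salt, so I wonder how much reaches the cells. If roughly 10 µL stays with a drained pellet and ends up in 1 mL of culture, that's about 0.1% PEG and 5 mM extra NaCl, which is unlikely to do much. More importantly, all three preparations get the same treatment. Carryover might contribute to a shared 10% shift, but it has no plausible way to give only the co-culture arm 40%. Residual CHIR and noggin are similarly shared with your second arm, and small beside what you add directly.

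So I'd take the difference as real, provided it holds across the three donors, with each donor's triplicates averaged. You could conclude that the vesicle-enriched fraction from co-culture raises the day 4 viability signal by about 40% over vesicle-free cultures, and by about 27% over either monocyte-only preparation. That is consistent with more viable cells, through better survival or growth, or with more metabolism per cell. The two 10% rises are small enough that I wouldn't make much of them.

I'd describe the active material as co-culture-derived, since both cell types contribute to that pellet. To follow up, a stem-cell-only preparation would help establish the monocytes' role, and cell counts with later kidney markers would show whether the gain yields better organoids.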